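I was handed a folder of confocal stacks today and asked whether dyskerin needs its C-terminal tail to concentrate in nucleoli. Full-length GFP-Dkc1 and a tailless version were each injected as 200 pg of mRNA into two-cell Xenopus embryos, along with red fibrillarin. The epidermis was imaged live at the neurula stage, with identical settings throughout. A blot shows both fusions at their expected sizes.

Could dyskerin look untargeted just because of the host cell? That happens in full-grown oocytes, whose existing nucleoli take up Gar1 and Nhp2 but not detectably Dkc1, probably because its sites are filled and exchange slowly. These injections went into two-cell embryos, though, so the fusions were present as nucleoli formed, and Dkc1 accumulates under those conditions. I'll do the ordinary analysis: outline nucleoli using fibrillarin, subtract background, and divide nucleolar by nucleoplasmic GFP. If full-length protein is enriched and the tailless ratio is consistently lower across embryos, the tail contributes to localization.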